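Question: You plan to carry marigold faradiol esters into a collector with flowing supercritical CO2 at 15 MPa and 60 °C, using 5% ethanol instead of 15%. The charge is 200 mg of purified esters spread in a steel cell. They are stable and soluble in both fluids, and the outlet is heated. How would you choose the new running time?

Model answer: The natural calculation holds the total constant and lets only the rate change. That misleads when the imposed value is wrong, because the estimated quantity must make up the difference. In wastewater analysis, for instance, mismatched reference genomes push abundance onto the wrong viral lineages.

With flowers, a weaker fluid can level off at a lower yield, possibly because tissue retains solute, so extra time achieves little. Findings vary, and with plant material one checks each condition's own plateau.

This cell, however, contains no tissue. The total is known by weighing, and fresh fluid will go on dissolving a soluble charge until it is gone. Use 200 mg as the total for both fluids, measure the delivery rate at 5% ethanol, and lengthen the run accordingly.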